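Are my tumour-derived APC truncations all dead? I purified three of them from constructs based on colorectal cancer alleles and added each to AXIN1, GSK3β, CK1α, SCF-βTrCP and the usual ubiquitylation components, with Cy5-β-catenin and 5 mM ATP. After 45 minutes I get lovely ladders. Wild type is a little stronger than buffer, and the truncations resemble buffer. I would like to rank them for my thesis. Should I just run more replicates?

You can't call them dead yet. Fully active AXIN1-kinase complex drives plenty of ubiquitylation without APC. If your buffer lane converts half the substrate, even perfect APC can only double that, and partial activity gets lost.

Put about 5 µM CHIR-99021 into every comparison tube before the ATP, and stop at 30 minutes. A GSK3 inhibitor sounds like a negative control, but against 5 mM ATP this dose merely slows phosphorylation. The buffer reaction suffers most, so expect wild type to stand roughly sixfold above it. For a real negative, omit the AXIN1-kinase complex.

That dose is only a lightly tested starting point. Try 0 to 20 µM with and without wild type, matching DMSO, and keep the best ratio that leaves a measurable baseline and unused substrate.

Then do your three replicates. In the Cy5 channel, take f as the fraction of lane signal above di-ubiquitylated β-catenin. Include the short chains, because APC shortens chains while modifying more molecules. Report [f(truncation) − f(buffer)]/[f(wild type) − f(buffer)], and check that the order holds at 60 minutes.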